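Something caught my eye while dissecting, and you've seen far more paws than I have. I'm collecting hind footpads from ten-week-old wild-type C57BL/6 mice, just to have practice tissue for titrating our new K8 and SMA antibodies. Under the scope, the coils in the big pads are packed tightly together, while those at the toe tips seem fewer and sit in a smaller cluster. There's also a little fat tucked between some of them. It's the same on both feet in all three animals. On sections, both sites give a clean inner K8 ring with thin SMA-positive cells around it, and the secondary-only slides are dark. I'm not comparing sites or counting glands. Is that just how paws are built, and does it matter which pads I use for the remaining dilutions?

Yes, that's how mouse paws are built. The big walking pads hold densely packed coils, the toe tips have room for only a smaller cluster, and a little fat between glands is part of the normal cushion. Your staining is right too, with K8 in the secretory luminal cells and SMA in the thin myoepithelial cells around them.

Either site will work for the remaining dilutions. I'd use the big pads, simply because they're easier to orient and give more coils per section. To finish the titration:

1. Cut neighboring sections from one block, so that concentration is the main thing changing between slides. A quick look at an unstained section will tell you when you've reached the coils, and two sections per slide gives you a spare if one folds.

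2. Run three or four twofold dilutions around the one that already works, for example 1:100 through 1:800 if you started at 1:200. Keep the incubation time and secondary concentration the same, and include a secondary-only slide as you've been doing.

3. Set the exposure for each channel on the brightest slide, just below saturation, and hold it for the series. Turn off automatic display scaling, which can make a weak dilution look as good as a strong one.

4. Choose the most dilute condition that still gives a complete K8 ring and crisp SMA processes against low background. If two look equally good and the next one drops off, take the more concentrated of the two for some margin. Then check your chosen dilutions together on one slide.

As you compare slides, expect SMA to label blood vessel walls too, and the ducts to show little or no K8 and no SMA coat, so judge by the secretory coils. Keep a spare block or a few unstained slides at the end, since this tissue will make a handy positive control for later runs and new antibody lots.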